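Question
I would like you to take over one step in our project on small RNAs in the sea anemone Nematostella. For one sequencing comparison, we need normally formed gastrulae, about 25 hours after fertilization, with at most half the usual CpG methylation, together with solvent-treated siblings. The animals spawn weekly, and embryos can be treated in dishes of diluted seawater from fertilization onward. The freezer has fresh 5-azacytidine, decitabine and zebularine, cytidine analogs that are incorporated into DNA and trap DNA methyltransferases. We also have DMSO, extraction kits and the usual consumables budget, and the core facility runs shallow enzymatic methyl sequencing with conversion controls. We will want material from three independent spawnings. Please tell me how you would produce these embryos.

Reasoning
The freezer suggests a dose series of the three analogs, so consider what would happen to each in the dish. Azacytidine and decitabine hydrolyze within hours in mildly alkaline seawater, though renewing the solution would handle that. Once inside, much of the azacytidine enters RNA and disturbs tRNA methylation, which could itself change your small RNA pool. Decitabine largely avoids this, while zebularine is stable but inefficiently activated and would compete poorly with maternal nucleotides.

That leaves decitabine, until it reaches DNA. Halving methylation requires most maintenance to fail for at least one round of replication, or a good share over several. Cleavage supplies enough rounds, but the egg probably carries a large store of methyltransferase, and each molecule removed becomes a protein crosslinked to rapidly replicating DNA. Lowering the dose reduces damage and demethylation together. The serious risk is that normal gastrulae stay methylated while demethylated embryos arrest, and picking the healthy ones would simply select the least affected.

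The enzyme therefore needs to be inhibited without making DNA lesions. I know GSK-3484862 as a commercially available, noncovalent DNMT1 inhibitor that needs no incorporation and is much better tolerated by mammalian cells. DNMT1 is well conserved, so I think it is likely to work in Nematostella, although the effective dose is uncertain.

I would use one spawning to try roughly 1, 5, 20 and 50 µM, as solubility allows, on dejellied eggs from just after fertilization, with equal DMSO in all dishes including controls. At 25 hours I would score gastrulation across each whole dish and send pooled embryos for shallow methyl sequencing. The working dose would be the lowest that brings CpG methylation comfortably below half the sibling value while leaving form and timing normal.

For production, I would split each of three further spawnings between that dose and DMSO, taking DNA and small RNA from the same pools so that each has its own methylation value. My decision is to order GSK-3484862 now and leave the analogs in the freezer.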